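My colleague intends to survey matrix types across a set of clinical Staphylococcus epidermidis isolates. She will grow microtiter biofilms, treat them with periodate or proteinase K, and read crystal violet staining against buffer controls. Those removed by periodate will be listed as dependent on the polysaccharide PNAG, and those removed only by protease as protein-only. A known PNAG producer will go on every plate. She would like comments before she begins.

The protein-only category is the weak point. Certain clinical isolates depend on PNAG yet stay attached in periodate, and needing protein does not stop a biofilm from needing PNAG as well. Her scheme would misfile those mixed matrices. The reference strain shows that her periodate is active, but cannot show that it detaches every PNAG-dependent biofilm.

I would add wells treated with the PNAG-degrading enzyme dispersin B, using 200 µl at 20 µg/ml in Tris for 30 minutes at 30°C. After rinsing and staining, she should compare them with strongly stained Tris-only wells. A decrease larger than the spread of replicates demonstrates PNAG dependence regardless of periodate. Even partial removal by each enzyme belongs in a new, mixed category.

Since resistance is seen in some laboratories and absent in others, she should keep her periodate wells for comparison. Isolates that respond to both periodate and dispersin B can be typed her original way under those conditions.

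Until the enzyme arrives, she should list protease-only responders as "protein contributes; PNAG undetermined, possibly mixed".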